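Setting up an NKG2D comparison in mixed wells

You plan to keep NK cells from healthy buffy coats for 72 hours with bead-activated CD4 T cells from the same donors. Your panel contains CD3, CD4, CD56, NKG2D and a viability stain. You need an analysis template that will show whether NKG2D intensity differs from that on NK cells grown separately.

Avoid a CD3−CD4− template. It drops genuine NK cells from mixed wells, where approximately 5–40% stain for CD3 and many turn CD4-dim. The consequence for NKG2D readings is uncertain, but a tracking dye clearly distinguishes the two cell types.

Confirm NK purity before plating, incubate the NK cells in 5 µM CFSE for 10 minutes at room temperature, and wash. Flag events as CD4-bright as T cells as possible doublets or contaminants. Build every condition's template on live, CFSE-positive singlets, with CD3-positive and CD4-dim cells retained.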